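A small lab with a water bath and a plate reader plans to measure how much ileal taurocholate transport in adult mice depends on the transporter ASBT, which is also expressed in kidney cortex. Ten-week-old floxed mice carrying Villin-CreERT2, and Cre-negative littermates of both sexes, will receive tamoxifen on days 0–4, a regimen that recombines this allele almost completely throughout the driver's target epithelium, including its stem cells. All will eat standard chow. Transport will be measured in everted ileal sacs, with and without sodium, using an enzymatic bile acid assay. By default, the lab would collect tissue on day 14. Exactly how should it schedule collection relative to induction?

I need collection to fall after the existing ASBT protein has gone, which is later than the gene is deleted. Mouse ileal epithelium renews in roughly three to five days, and day 14 is ten days after the last dose. That allows at least two rounds of replacement. Since the stem cells are almost completely recombined, I expect neither lingering transporter nor appreciable repopulation by intact cells.

Could the kidney force an earlier collection? Villin is expressed in proximal tubules, and although I recall this inducible driver being largely intestinal, I needn't rely on that. An everted sac is isolated from the kidney and supplied with taurocholate from the bath, so renal handling cannot contribute directly to its transport.

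Adaptation is another reason I might go earlier. Losing ASBT increases faecal bile acid loss, lowers ileal FGF15 and raises hepatic synthesis. However, those changes provide no comparable alternative route for sodium-dependent apical uptake, and taurocholate, being ionised, crosses membranes poorly. Any change in passive leak should appear in the sodium-free sacs. The enzymatic assay will also detect endogenous bile acids, which may differ by genotype, but that background should largely cancel between rinsed sacs from the same mouse with and without sodium. Moving the date would not remove it anyway.

Would waiting longer help? Tamoxifen can disturb the gut and hepatic bile handling, but ten days allows substantial clearance and epithelial recovery, and the Cre-negative littermates receive the same doses. Transient crypt damage from Cre activation should also have largely resolved over those rounds of renewal.

I see no timing risk large enough to justify a different date or an extra cohort. The lab should collect on day 14 as planned, ten days after the final dose, processing both genotypes together at a consistent time of day as usual.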